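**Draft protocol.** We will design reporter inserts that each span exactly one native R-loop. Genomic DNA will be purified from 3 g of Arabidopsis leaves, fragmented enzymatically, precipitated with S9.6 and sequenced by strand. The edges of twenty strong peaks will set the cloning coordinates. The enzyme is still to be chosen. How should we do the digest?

**Comments.** Here cut ends will stand in for the limits of a structure. That works only if the cutter finds those limits and leaves the interior alone.

Restriction enzymes follow sequence, so your inserts would tend to be too long. S1 nuclease recognizes structure, yet shifts boundaries and gives poorer strand-specific maps, perhaps because it damages the hybrid. You would clone the wrong intervals. Mung bean nuclease removes the displaced strand and cuts the junctions while largely preserving the hybrid, so don't treat the two nucleases as interchangeable.

1. Digest with 5 U of mung bean nuclease (TaKaRa) in 100 µl overnight at 37 °C.
2. Extract with phenol-chloroform and sonicate to about 250 bp.
3. Precipitate with S9.6 and make a single-stranded DNA library.
4. Take cloning coordinates from pileups of read starts, since sonication adds random ends.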